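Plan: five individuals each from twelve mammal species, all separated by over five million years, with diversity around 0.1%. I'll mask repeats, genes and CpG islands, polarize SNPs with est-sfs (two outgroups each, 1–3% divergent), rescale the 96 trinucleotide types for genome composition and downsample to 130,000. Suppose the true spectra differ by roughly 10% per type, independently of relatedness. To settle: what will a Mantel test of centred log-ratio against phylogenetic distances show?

The test should show no significant association, with a Mantel correlation near zero and the usual 5% chance of a false positive.

The spectra will be measurably different. With 130,000 SNPs, an average type has about 1,350 counts and roughly 3% sampling error, well below the assumed 10% differences, although rare types will be noisier. But those differences are independent of relatedness, so close relatives should be no more alike than distant ones.

Could shared errors in ancestral alleles make relatives look alike? They would have to be sizeable against that 10% variation and also follow the tree. With two outgroups at 1–3% divergence, roughly 1% of sites or fewer should be reversed. Errors will be higher at CpGs, but these mainly affect a handful of the 96 equally weighted types, and any bias common to all species cancels from the distances. Species this far apart also share very few polymorphisms, so they will rarely miscall the same SNP. Mispolarization is therefore unlikely to create a signal, and the analysis can proceed as planned.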